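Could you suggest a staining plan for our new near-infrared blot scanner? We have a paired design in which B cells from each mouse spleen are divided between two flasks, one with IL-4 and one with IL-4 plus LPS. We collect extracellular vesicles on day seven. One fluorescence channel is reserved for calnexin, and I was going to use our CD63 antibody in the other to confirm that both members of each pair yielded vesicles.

Put CD9 in the free channel for both flasks. Whichever scanner you use, the stimulus affects which tetraspanins are there to detect. CD63 can be strong after LPS plus IL-4 yet undetectable after IL-4 alone, so half of each pair could look empty despite containing vesicles. CD81 has the same weakness, as its strong signal depends on LPS. CD9 is detectable in both conditions.

Load about 10 µg, non-reduced, and require CD9 above identically processed cell-free medium. Supporting evidence is sparse, so confirm this on one pair using your scanner.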